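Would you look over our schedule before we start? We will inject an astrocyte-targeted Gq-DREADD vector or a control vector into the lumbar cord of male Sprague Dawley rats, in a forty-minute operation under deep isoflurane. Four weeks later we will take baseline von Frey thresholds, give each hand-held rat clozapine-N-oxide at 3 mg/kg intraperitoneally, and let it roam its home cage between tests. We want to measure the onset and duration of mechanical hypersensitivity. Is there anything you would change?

The threshold changes you will measure arise when clozapine-N-oxide activates the receptor on the astrocytes. The operation only delivers the vector, and expression builds over the following weeks. What matters for the behavior is the rat's state when the activating drug takes effect.

Isoflurane becomes a problem when it covers that period. Male rats dosed while lying untouched under deep anesthesia, even for just another 10–15 minutes, do not become hypersensitive after waking. Your anesthesia ends four weeks before activation, and your rats will be awake and moving when the drug acts, so the surgery needs no change and you need no extra anesthesia pilot.

Check that the animals have recovered well and habituate them to the testing enclosure before taking baselines. Give clozapine-N-oxide to both vector groups, then test at about 1.5, 4.5, 24 and 48 hours with the tester blind to group. Compare changes from baseline, expecting hypersensitivity in the DREADD rats that resolves by about two days. Go ahead with the isoflurane surgery and the dosing schedule as written.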